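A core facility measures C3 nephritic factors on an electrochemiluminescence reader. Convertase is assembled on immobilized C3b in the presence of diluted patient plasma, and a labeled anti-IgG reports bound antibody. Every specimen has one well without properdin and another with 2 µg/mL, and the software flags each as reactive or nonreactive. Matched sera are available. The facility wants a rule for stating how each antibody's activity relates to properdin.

Base the rule on whether the antibody stabilizes convertase with and without properdin. The reason follows from how a flag arises.

Let S be the specific signal without properdin. For an antibody whose binding properdin reduces, assume that the signal at concentration P is S/(1 + P/IC50), where IC50 is the concentration that halves it. The well stays reactive at cutoff T whenever S/T > 1 + P/IC50.

If IC50 is 2 µg/mL, any specimen starting above twice the cutoff therefore earns two reactive flags. Yet serum contains more properdin, and the same antibody may stabilize nothing there. The flags confuse signal strength with independence, whatever the detector. Because independent antibodies also lose some binding, a decrease does not resolve this.

Activity must therefore be measured directly:

1. Mix patient and normal serum equally to supply C3. Form convertases on rabbit erythrocytes under C5 blockade, then develop lysis separately.
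2. Follow time courses with and without the properdin inhibitor Salp20, at 6.25 µg/mL of undiluted serum.
3. Read when control lysis reaches background, near 30 and 40 minutes with properdin and 50 and 60 without.
4. Divide mean lysis by that of the matching normal pool in that run. Use each condition's healthy donor mean ratio plus three standard deviations as its cutoff, checking donors for outliers.
5. Call activity in both conditions independent, only with properdin dependent, and only without it inhibited. Confirm by comparing how strongly purified immunoglobulin stabilizes in normal and properdin-depleted serum.

The equation also suggests the supporting measurement. Titrate properdin during assembly at zero, 0.5–4 µg/mL, and higher. Subtract C3b-only signals, normalize to zero properdin, and fit a three-parameter logistic curve. Inhibited antibodies should have lower IC50 values, but no threshold is validated. Compare estimates and confidence intervals with functionally typed references on this reader, and let function decide intermediate cases.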